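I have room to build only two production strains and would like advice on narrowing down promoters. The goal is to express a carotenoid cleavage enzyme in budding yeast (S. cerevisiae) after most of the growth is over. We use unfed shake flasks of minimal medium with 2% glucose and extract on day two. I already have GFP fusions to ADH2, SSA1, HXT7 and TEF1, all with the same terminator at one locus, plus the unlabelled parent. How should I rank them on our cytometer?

Most people would grow each strain on glucose and on ethanol separately, then take the biggest difference. That favours ADH2, but it tests a condition your flasks never experience. After the diauxic shift in minimal medium, ADH2 can manage as little as a thirtieth or so of its ethanol-grown output.

Rank them in a full production run instead. Buffer your medium with 100 mM MES and track glucose and ethanol. Take cells during early growth, about every four hours as the sugar disappears, and onward to extraction. Acquire 5,000 to 10,000 cells straight away. From mean fluorescence and scatter, calculate N = FL / sqrt(FSC × SSC), then plot 100 × (N / Nref − 1), where Nref belongs to the parent grown alongside.

Look for curves that begin low and reach a high absolute level. I would expect SSA1 to suit day two, with HXT7 cresting nearer day one. That expectation rests on little data, and ADH2 can do well in rich medium or with an ethanol feed. Judge your two finished strains by titre as well as growth, because a strain making almost nothing also grows nicely.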